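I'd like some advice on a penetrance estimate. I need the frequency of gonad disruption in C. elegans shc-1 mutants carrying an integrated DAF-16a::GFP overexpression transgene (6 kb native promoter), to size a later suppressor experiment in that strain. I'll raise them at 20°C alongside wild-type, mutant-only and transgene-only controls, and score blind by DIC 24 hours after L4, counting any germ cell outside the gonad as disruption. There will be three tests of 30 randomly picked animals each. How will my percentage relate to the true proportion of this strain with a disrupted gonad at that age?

Let's begin with what DIC shows us: refractive differences that outline cells and nuclei. We recognize escaped germ cells by their appearance and position, so could we see them if the gonad were intact? A folded arm or nearby coelomocytes might fool us. However, a folded arm keeps a continuous boundary as we focus through it, and coelomocytes are few and visibly vesicular. Neither closely resembles loose clusters of germ nuclei, and the three control strains would expose routine miscalling.

Could we miss real disruption? A lone cell might hide behind the intestine, or a small breach might not yet have leaked. To matter, such cases would have to make up a sizeable share of affected animals. By a day after L4, germline growth and body movement have had considerable opportunity to push cells through a breach, so we expect only a small undercount.

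Your percentage should therefore approximate the true proportion at that age, perhaps slightly on the low side. With 90 animals, the 95% sampling margin is roughly ten percentage points near 50% and six near 90%, probably exceeding the scoring bias. We can size the suppressor experiment from the lower end of that interval, keeping the same age, temperature and criterion.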